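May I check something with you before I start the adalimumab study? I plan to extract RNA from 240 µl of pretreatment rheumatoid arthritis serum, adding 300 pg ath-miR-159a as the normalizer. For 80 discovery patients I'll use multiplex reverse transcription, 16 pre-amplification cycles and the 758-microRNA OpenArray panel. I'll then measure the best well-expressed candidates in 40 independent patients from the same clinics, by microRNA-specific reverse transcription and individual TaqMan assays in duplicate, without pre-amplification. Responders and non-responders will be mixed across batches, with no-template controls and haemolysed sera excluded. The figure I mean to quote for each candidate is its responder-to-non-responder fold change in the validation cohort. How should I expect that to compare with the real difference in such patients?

Choosing the best of 758 microRNAs favours those whose differences were inflated by chance, and pre-amplification may add distortion. Neither error carries into the quoted figure, because it comes from new patients measured without pre-amplification. Inflation would return only if candidates were quoted selectively according to their validation results.

The normalizer differs from its targets in being naked, abundant plant RNA, whereas serum microRNAs are carried in proteins and vesicles. Its recovery and reverse transcription efficiency may therefore differ from theirs. Provided it is added after the denaturant, as usual, that offset should be similar in both groups and cancel in the ratio. Failure to cancel would require recovery to track future response, which is unlikely with equal volumes of pretreatment serum, shared clinics, mixed batches and haemolysis excluded. The spike does not correct for total microRNA content, but a group difference in that would be a real difference in serum concentration.

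Each validation fold change should therefore be an approximately unbiased estimate of the real difference per volume of serum in such patients. With 40 patients it may fall appreciably on either side, so it needs its confidence interval. It will usually be smaller than the discovery figure, and near one for false leads.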